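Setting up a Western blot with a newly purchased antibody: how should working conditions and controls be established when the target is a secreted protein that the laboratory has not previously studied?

Start by titrating the antibody against a known positive, ideally 10 to 50 ng of recombinant protein, and medium from knockout or nonexpressing cells. Try the recommended dilution and threefold either side overnight at 4 °C, comparing reduced and unreduced samples. Let a sample containing the natural protein decide that choice, since it can occasionally stay blank under conditions that detect the recombinant.

Collect serum-free conditioned medium for 24 hours, clear it and concentrate it 10 to 20 times. Run it beside 20 µg of lysate, with unconditioned medium and secondary-only controls. Normalize to cell number and check total protein staining, using tubulin only to detect lysis.

Glycosylation often raises the apparent mass, so check unexpectedly large bands with PNGase F. If only the recombinant protein appears, test lysate after four to six hours of brefeldin A, which traps conventionally secreted proteins inside cells.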